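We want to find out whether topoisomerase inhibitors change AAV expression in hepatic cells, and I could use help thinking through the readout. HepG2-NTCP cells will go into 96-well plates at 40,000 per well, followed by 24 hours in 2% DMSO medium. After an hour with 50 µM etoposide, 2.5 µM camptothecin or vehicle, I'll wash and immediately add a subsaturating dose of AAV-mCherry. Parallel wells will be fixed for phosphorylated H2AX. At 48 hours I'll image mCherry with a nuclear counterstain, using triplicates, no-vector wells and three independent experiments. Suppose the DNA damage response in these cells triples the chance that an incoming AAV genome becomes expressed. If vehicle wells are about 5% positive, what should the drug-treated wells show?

Your readout is the fraction of nuclei associated with red signal above a threshold, so I would first consider whether dying cells could distort it. They can autofluoresce, stain for phosphorylated H2AX and detach. However, tripling the percentage through loss alone would require losing two thirds of the cells while sparing the positives. That is unlikely after a one-hour pulse in dense, DMSO-treated HepG2 cells, where these drugs should mainly cause repairable damage and arrest. Your nuclear counts would expose such a loss, and slower growth should matter only modestly at this density.

Damaged cells can also enlarge and become more autofluorescent, but this is usually weak in the mCherry channel. Drug-treated no-vector wells will show whether it crosses your threshold. Without real enhancement, you should see H2AX staining with mCherry positivity still near 5%.

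Under your assumption, expect about 14 to 15% positive cells with either drug, provided each triggers that response. A 5% baseline corresponds to about 0.051 expressed genomes per cell, and tripling that gives 14.3% positive by Poisson statistics. Most positives will still carry one expressed genome, so the main change should be more red cells, with little increase in individual brightness.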